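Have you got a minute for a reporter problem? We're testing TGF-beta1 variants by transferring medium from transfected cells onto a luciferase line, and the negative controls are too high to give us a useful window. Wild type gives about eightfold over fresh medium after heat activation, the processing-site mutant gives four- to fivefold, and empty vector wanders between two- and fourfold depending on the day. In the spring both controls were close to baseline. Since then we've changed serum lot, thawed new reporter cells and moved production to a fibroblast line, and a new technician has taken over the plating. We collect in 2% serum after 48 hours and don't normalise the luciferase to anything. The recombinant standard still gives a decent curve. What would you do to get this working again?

My best bet is that the fibroblasts are secreting their own latent TGF-beta, which your heating then activates. Variable plating would explain the wandering. Next is the new serum, which also carries latent TGF-beta. The reporter cells are least likely, given the decent standard curve.

One plate should separate these. Test medium from untransfected and empty-vector fibroblasts, your previous producer line, and cell-free wells with each serum lot available, all heated and unheated. Add a TGF-beta1 neutralising antibody or 10 micromolar SB431542 to duplicates to confirm that the signal is specific.

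If the fibroblasts are responsible, return to the spring line or use HEK293T. If you must keep them, knock out TGFB1. If heated cell-free medium is high, change lot or wash and collect for 24 hours in serum-free medium with 0.1% BSA, which is worth doing anyway. If the background survives SB431542, check reporter density and mycoplasma, and thaw an earlier vial.

Have the technician plate counted cells alongside whoever did it in spring, and normalise to a viability readout or constitutive Renilla. Heat everything identically, at 80°C for 10 minutes, and read two or three dilutions against standards made in heated empty-vector medium.

Judge the mutant against same-day empty vector. If it stays high once the background falls, the new producer cells may be cutting it at another site, since proteases differ between lines. Check for mature TGF-beta1 on a reducing blot of empty-vector, wild-type and mutant medium from both the new and spring lines. If only the new line processes the mutant, go back to the spring one.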